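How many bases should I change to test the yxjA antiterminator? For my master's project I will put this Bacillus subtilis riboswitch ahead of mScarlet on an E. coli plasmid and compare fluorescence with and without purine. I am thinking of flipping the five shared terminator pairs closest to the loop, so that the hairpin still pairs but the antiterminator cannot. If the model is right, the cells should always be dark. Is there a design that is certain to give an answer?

Five flips from the loop end is within the range that leaves yxjA stuck on. Termination suffers despite the complementary stem, so bright cells would not refute your model.

Instead, flip one, two and three pairs cumulatively from each end of the shared segment. Compare them with wild type in both media, and stop at the smallest change that stays dark, which supports the model. Continue only if they still switch.

For a persistently bright mutant, remove the aptamer, upstream antiterminator strand included, from both mutant and wild type. Include blank and no-terminator controls, and verify that truncated wild type is dim. A mutant signal higher beyond replicate variation means leakage, so flip fewer pairs or change ends. If both are dim alike, look for unintended pairing with the removed part and redesign.

Is success certain? No. Two flips from either end do work for yxjA plasmid reporters in E. coli, but that threshold isn't established elsewhere, and this series hasn't been shown to beat other designs. Your setup matches the known case, so build the short series.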